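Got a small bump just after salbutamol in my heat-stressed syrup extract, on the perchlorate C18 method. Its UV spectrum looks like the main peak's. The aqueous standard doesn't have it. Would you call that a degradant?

Not yet. It could be a degradant, but I'd first rule out a distorted piece of the salbutamol peak. The spectrum fits either, since many related compounds keep the same chromophore. Your aqueous standard also lacks the syrup's sugars, salts and any extraction solvent, which can disturb an early peak in a perchlorate system.

The quickest check is to run an identically prepared unstressed extract alongside the stressed one. Then dilute the stressed extract fivefold with mobile phase and inject five times the volume, if your injector allows, to keep the mass constant. If the bump merges into the main peak, it's a solvent or viscosity effect, and that dilution is your fix. Also spike the stressed extract with enough concentrated aqueous salbutamol to double the main peak. A split portion should grow roughly in proportion, whereas a separate compound keeps its area.

If it behaves as a separate compound, run fresh and heated placebo. A peak in both suggests a flavour or preservative, while one only in the heated placebo suggests excipient breakdown. Heated acidic sugar syrups can form 5-hydroxymethylfurfural, whose maximum near 284 nm is close enough to salbutamol's, near 276 nm, to mislead in a weak spectrum. A bump on the tail also picks up the parent's spectrum, so subtract that background before comparing.

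I'd call it a probable degradant if it survives dilution, is absent from the heated placebo and grows with heating time. Heating salbutamol alone at the syrup's pH will help show whether it comes from the drug itself or needs an excipient. To quantify it, improve the separation by dropping the organic content two or three percentage points or adjusting the perchlorate concentration.

Until then, record it as an unknown with its relative retention and area percentage. For identification, spike with pharmacopoeial impurity standards or use LC-MS, switching to a volatile eluent first because perchlorate will contaminate the source.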